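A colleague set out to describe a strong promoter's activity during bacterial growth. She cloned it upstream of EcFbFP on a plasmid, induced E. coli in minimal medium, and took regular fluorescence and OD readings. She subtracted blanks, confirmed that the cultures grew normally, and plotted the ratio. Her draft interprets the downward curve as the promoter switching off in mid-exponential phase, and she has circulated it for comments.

The conclusion needs a second reporter. With strong expression in minimal medium, particularly on glycerol, EcFbFP and PpFbFP can produce this curve without any change at the promoter. Protein breakdown is one cause, and a shortage of flavin mononucleotide is a possible second. Normal growth does not rule this out, and a degradation tag would not cure it.

I recommend repeating the experiment with iLOV beside a YFP or GFP construct. Keep the promoter, plasmid, strain and carbon source the same, aerate well, and include several inducer concentrations. Correct each fluorescence/OD value by subtracting the ratio for nonexpressing cells, then compare the slopes of its logarithm during exponential growth. The claim of shutdown survives only if the benchmark falls too.

If the benchmark is flat, Western blots of equal biomass at three exponential-phase times can help explain the original curve. Decreasing EcFbFP suggests degradation or reduced synthesis, and constant EcFbFP suggests incomplete flavin loading. Because this behavior is documented in just one strain, her own comparison should settle the matter.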